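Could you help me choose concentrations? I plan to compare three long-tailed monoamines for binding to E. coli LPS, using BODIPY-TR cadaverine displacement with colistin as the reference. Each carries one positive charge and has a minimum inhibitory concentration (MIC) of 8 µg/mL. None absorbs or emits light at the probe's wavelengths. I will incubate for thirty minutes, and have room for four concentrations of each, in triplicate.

Most people would ask about optical interference from the compounds, but your spectra dispose of that. I would think instead about their being greasy molecules whose dose is still open. Materials that associate with themselves can give less response as you add more. Some plant flavonols, for instance, stop staphylococci growing at moderate doses but allow growth at higher ones, possibly because they clump.

If you compensate for the single charge by dosing heavily, your fluorescence could fade as their inhibition does, and you might discard your best binder.

Experience with this class is limited, but a quarter of the MIC can already displace much of the probe. From about twice the MIC the signal can drop, even below the compound's critical micelle concentration, probably because mixed micelles of amine and LPS gather the probe and quench it. Wells without LPS won't reveal that. Use 1, 2, 4 and 8 µg/mL. If you can, first take one compound up to 32 µg/mL with LPS present to find its peak. Then compare all three at equal molar concentrations on the rising stretch.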